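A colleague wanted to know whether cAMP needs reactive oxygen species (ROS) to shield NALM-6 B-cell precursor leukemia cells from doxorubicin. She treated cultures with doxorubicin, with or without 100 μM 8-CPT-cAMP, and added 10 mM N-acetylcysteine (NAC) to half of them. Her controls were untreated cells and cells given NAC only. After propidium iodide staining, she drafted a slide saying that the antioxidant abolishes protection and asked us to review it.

The slide needs a control that is missing: NAC and 8-CPT-cAMP together, with no doxorubicin. Leukemia cells of this lineage tolerate either compound, but at her doses the mixture can be expected to kill about a third or more within a day. That apoptosis would look just like restored drug sensitivity. It appears unrelated to ROS removal, since ascorbate also scavenges and does not provoke it.

She should repeat the work with 100 μM ascorbate, added an hour ahead of the agonist. Vehicle, agonist, ascorbate and the mixture each need wells with and without doxorubicin. She should read the undamaged mixture first and abandon any scavenger that makes it clearly more lethal than its components. Subtracting the excess will not help.

If the mixture passes, doxorubicin-specific killing is 1 − (viability with doxorubicin / matched viability without it). Protection is how far the agonist lowers that number. Dependence is supported if ascorbate reduces both protection and measured ROS. This approach comes from irradiation work, so she must verify that ascorbate suppresses ROS under doxorubicin.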